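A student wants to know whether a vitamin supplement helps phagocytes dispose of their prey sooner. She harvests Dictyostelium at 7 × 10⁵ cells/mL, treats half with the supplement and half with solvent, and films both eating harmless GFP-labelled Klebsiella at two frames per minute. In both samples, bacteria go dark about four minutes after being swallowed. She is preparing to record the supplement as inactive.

**Does her result rule out a benefit?**

No. Four minutes spans only eight frames, leaving little room to see acceleration.

**What should she change?**

She should slow the control by harvesting denser cultures. Using untreated cells, she tries 2–5 × 10⁶/mL and fixes the lowest density giving 15–20 minutes of median fluorescence survival with normal movement and feeding. She then splits one such culture between supplement and solvent.

**What limits apply?**

Evidence for this slowing is narrow, so her calibration must confirm it. Any benefit may hold only in dense cultures.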